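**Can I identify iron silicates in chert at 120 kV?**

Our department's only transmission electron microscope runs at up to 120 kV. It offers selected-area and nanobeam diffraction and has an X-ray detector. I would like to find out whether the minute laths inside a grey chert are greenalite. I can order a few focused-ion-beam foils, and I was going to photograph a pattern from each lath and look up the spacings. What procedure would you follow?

Test on a lath you can afford to lose whether the beam clears the quartz spots while sparing the lath's own reflections. A pattern taken straight away can contain quartz reflections and double-diffraction spots that you might look up as though they were the silicate's. For at least one chert, in foils around 120 nm thick, the report is that quartz stops interfering while greenalite and siderite carry on diffracting. That applies to 200 or 300 kV, so your voltage needs its own check.

1. Order foils of about 120 nm, plus one of about 70 nm for combined diffraction and chemistry.
2. Record whatever you want from the quartz, because it will not recover. If anyone will need iron valence, set aside unexposed grains.
3. Pick an enclosed test lath whose first low-dose pattern shows quartz spots, the 7.2 Å basal spacing and the superlattice at roughly 23 Å. Seeing both repeats takes a suitable orientation.
4. Keep tilt and flux fixed and record patterns at noted times. If quartz remains, repeat at progressively higher flux.
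5. Watch the lath's own reflections. Double-diffraction spots vanish when the quartz spots do, and losing them is no sign of harm to the lath.
6. If the lath's reflections remain as quartz becomes a halo, take that dose, which is flux multiplied by time, as your guide. Give up the exposure if they fade and slight retilting does not restore them, if spacings change, if new ones appear, or if quartz never clears.
7. Complete the identification with both repeats and an X-ray spectrum in the thinner foil. Use laths that extend through it, because overlapping quartz distorts the composition.

If your test lath passes, expose the valuable ones until the quartz fades and index those later patterns. If it fails, spend the session on low-dose nanobeam diffraction of laths that span the foil.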